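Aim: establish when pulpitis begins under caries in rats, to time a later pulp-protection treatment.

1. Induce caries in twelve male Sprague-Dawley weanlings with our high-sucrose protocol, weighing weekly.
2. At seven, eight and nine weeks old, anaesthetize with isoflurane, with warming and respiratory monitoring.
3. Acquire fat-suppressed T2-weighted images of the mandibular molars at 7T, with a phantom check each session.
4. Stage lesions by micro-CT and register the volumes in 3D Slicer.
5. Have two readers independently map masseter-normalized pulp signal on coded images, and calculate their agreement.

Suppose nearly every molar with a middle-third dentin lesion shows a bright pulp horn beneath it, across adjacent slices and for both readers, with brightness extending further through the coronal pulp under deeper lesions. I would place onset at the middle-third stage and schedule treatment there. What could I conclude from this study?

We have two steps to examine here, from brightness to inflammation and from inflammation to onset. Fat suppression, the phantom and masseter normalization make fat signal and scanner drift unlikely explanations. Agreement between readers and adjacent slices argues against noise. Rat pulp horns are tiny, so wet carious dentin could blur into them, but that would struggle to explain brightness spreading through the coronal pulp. But what does a healthy horn look like? We are assuming it is no brighter than the surrounding pulp. That feels safe because oedema raises T2 signal and the spot sits just where irritation should arrive first. Yet the horn lies nearest the chewing surface anyway, so a naturally bright one would appear to answer any lesion above it.

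Reasoning can't tell us the baseline. We have experimental evidence, though only a little, that in young rat molars sound, uninflamed horns are nearly always bright and resemble those under moderate caries. Our middle-third finding could therefore be normal anatomy, with any sparse inflammation invisible. Only the wider coronal spread suggests inflammation, and it cannot date the beginning.

I would withhold the onset claim and make two additions. Let's scan sound molars at seven, eight and nine weeks to map normal brightness, and take matched histology from sound teeth and each lesion stage. The earliest stage with excess inflammatory cells should set the treatment time.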